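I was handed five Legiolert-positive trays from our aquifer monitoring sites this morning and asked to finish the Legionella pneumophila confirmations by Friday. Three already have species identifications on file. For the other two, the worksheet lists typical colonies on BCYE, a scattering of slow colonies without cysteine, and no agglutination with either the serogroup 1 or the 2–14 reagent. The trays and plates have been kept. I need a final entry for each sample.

My first instinct is to repeat the cysteine-free plates and write both samples off if they grow. But what would that tell me? Some environmental L. pneumophila manage thin growth on fresh cysteine-free agar, and those same strains can be latex-negative. I could spend days and still reject them wrongly. Given the colony appearance, I am entering both as presumptive L. pneumophila, pending identification.

I can run mip qPCR today. I need 1 mL from each well, spun for two minutes at 13,000 × g, resuspended in 200 µL of water and held at 95°C for ten minutes. Then 1 µL goes into each 10 µL reaction. A positive confirms the species, and a negative srkA result alongside it means non-serogroup 1.

I don't know whether our aquifer carries such strains, so I cannot assume the answer. Conflicts will go to duplicate MALDI-MS, where I need at least one score over 2.00. I will write "false positive" only if the other positive wells and any positive dilutions also fail identification.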